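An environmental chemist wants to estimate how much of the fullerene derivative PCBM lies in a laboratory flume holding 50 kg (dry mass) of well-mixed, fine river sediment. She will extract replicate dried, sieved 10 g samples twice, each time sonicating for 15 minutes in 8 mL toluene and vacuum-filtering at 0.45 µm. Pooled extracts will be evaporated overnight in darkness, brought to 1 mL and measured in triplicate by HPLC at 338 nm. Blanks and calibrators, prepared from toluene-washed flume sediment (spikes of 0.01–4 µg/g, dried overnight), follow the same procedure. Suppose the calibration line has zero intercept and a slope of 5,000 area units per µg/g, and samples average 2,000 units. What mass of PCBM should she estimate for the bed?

A response of 2,000 units divided by 5,000 units per µg/g gives 0.40 µg/g, well inside the calibration range. Each 10 g sample therefore holds about 4 µg of PCBM. Toluene dissolves roughly milligrams of PCBM per millilitre, whereas even the final 1 mL extract needs to hold only 4 µg, so solvent capacity exceeds demand by around a thousandfold or more.

Losses during preparation could be substantial. Fine sediment might retain roughly 3–4 mL of solvent, leaving perhaps a fifth of the analyte behind after two extractions, with a little more lost on the filter and evaporation vessel. However, the calibrators are spiked before extraction and undergo the same steps. A recovery of, say, 70% lowers the slope and the sample response equally, so it cancels. The linear response and zero intercept also argue against a saturable surface removing a meaningful fixed amount. PCBM is effectively nonvolatile, and darkness limits photochemical loss overnight.

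A remaining possibility is that PCBM aged in the flume extracts less readily than an overnight spike on washed sediment. To double the answer, its recovery would have to be half that of the spikes. With the same parent sediment, dried in both cases and sonicated twice in a strong fullerene solvent, a modest difference is more plausible, and nothing given supports a correction.

She should estimate 0.40 µg/g × 50,000 g = 20,000 µg, or about 20 mg of PCBM in the bed. No further recovery factor should be applied, because the calibration already includes it.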